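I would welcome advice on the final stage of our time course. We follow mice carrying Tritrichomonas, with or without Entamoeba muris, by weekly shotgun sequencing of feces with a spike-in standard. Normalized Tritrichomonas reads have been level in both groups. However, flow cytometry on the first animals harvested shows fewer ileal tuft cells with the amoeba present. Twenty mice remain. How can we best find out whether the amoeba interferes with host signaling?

Your reads come from protists that were shed, so they can stay level while the resident cecal population dwindles. Sequencing shares this blind spot with fecal qPCR. From the remaining mice, collect cecal contents and quantify Tritrichomonas with your spike-in or ribosomal DNA qPCR. Model tuft frequency on cecal burden, group and sex, and investigate signaling if a group difference survives. Avoid relying on ileal protist DNA, which is patchy, or cecal succinate, which can remain abundant as responses fade. The link with cecal burden rests on limited transcript data, so measure ileal Pou2f3 too.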